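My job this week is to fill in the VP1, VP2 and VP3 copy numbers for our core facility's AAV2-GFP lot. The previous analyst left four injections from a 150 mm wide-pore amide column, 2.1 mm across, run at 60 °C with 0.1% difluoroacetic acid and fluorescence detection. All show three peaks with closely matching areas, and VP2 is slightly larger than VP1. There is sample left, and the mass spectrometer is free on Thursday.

I cannot sign off on that VP2 excess until I have seen a cool run. At 60 °C, amide-HILIC can blend these two proteins enough to reverse their ranking and leave VP1:VP2 at around half its well-resolved value. Four matching traces establish only precision.

First I will equilibrate at 25 °C, where the pair should separate better and elute later. After loading at 85% acetonitrile, I will try a 21-minute ramp from 64.5% to 58.5% at 0.1 mL/min. Repeating at 45 and 60 °C will show whether VP1 trades area with VP2, and I will watch recovery and carryover too.

From the best-resolved trace, I will assign VP3, VP1 and VP2 in elution order and calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A for area and W for tryptophan count.

On Thursday I will deconvolute the intact spectra, sum extracted ion areas over each protein's proteoforms and normalize to 60. That ratio can also drift with temperature, so I will describe neither result as absolute composition.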